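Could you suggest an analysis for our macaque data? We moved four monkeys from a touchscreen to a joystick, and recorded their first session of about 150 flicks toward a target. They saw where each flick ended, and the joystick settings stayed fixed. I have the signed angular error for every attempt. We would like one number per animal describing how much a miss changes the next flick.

Base that number on the trials after each monkey had worked out the joystick. While an animal is learning the device, it tends to miss widely in one direction. Those misses would control a whole-session fit, giving a lower rate that largely describes acquisition.

1. For each animal, compute a bisquare robust mean of the final ten errors and its standard error.
2. Multiply that standard error by 2·t(0.975, n−1), with n the number of flicks, to get the confidence interval's width.
3. Extend the window backward one flick at a time through the entire session, recalculating each time. Retain whichever window has the smallest width.
4. Using only those flicks, robustly regress the change in error on the current error, with an intercept. The negated slope is your rate, to be reported with its interval and trial range.

Be wary if the window is very short, or its errors drift or sit away from zero, since that monkey may never have settled. Also compute the rate after shuffling the window, because uncorrected random scatter scores near one.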